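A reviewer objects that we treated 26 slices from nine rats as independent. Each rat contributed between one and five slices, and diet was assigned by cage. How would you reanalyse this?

The reviewer is right, and because diet was assigned by cage, the cage is your experimental unit.

- I would average slices within each rat, then rats within each cage, and compare diets with a t test on cage means, reporting the difference and its confidence interval.
- As a supporting analysis, fit a mixed model with diet fixed and random intercepts for cage and rat within cage, using Kenward-Roger degrees of freedom. This handles unequal slice numbers, although cage variance will be poorly estimated.
- Plot slices grouped by rat and cage, and state all three sample sizes per diet.

If either diet had only one cage, diet and cage are confounded, so present the result descriptively or add cages. If significance disappears, report the estimate and soften the claim.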